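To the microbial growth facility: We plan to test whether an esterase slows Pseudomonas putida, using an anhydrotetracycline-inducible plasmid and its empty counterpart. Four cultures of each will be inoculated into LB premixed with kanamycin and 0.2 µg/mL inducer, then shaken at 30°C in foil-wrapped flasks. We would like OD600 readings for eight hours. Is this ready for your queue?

Thank you for the details. Light damage to the inducer is the usual concern, but your foil takes care of that.

We are less sure of the baseline, because every flask receives both plasmid and inducer. When a control has an effect of its own in the expected direction, that effect gets deducted from the result unseen. Immunologists meet this when they put attractant both inside and outside a collagen droplet to abolish its gradient. Cells can still creep outward, possibly because collagen binds attractant, and subtracting that drift understates directed migration.

Your empty plasmid could be similarly misleading. In E. coli, anhydrotetracycline supplied at inoculation can slow cells carrying an empty tet-inducible vector, enough to mask an inhibitory protein. Plasmid-free cells are unaffected, so testing the inducer on those would miss it. The cause is unknown, and in P. putida this is only a suspicion, but you could end up calling the esterase harmless when it isn't.

Induction at OD600 0.5 can avoid the problem in E. coli while still revealing growth arrest. Please let us first induce your empty-vector strain at inoculation and at 0.1, 0.25 and 0.5, each beside a solvent-only partner. We would choose the earliest point at which the pair overlaps, lowering the dose or going later if none does. Once you confirm that esterase is made under those conditions, we can run both strains with and without inducer.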